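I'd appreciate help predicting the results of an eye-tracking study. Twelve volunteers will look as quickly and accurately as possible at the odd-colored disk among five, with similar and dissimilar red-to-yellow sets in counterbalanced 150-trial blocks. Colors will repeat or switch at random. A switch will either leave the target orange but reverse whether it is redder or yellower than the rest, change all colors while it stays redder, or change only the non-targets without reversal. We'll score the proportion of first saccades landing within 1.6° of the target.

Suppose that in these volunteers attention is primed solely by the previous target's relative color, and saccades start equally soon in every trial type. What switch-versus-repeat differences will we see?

I'll start with what carries over between trials. If priming stores only "redder" or "yellower", a switch matters only when that direction reverses. An orange target that goes from redder to yellower than its neighbors then leaves attention biased toward the non-targets, even though its own color repeats. In the other two switches, the previous bias still points to the target.

Could earlier saccades on switch trials lower accuracy instead? First saccades typically launch after roughly 200–300 ms, and starting a few tens of milliseconds sooner can cost accuracy. But latencies are stipulated to be equal across trial types, so that trade-off has no difference to work with.

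I also wonder about a ceiling or floor. Guessing among five disks gives about 20%, and a very conspicuous target could approach 100%. Dissimilar colors might therefore compress the cost, but hiding it entirely would require nearly perfect selection even after reversals, which is unlikely for speeded first saccades, especially with similar colors. Changing only the non-targets could also alter contrast, but that should largely cancel when switches in both directions are compared with repeats of the same displays.

I therefore expect a lower proportion of first saccades on the target for reversal switches than for repeats, with the errors going mainly to non-targets. There should be essentially no switch cost when all colors change but the target stays redder, or when only the non-targets change without reversal. This pattern should hold for both color sets, although the reversal cost may be smaller with dissimilar colors.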